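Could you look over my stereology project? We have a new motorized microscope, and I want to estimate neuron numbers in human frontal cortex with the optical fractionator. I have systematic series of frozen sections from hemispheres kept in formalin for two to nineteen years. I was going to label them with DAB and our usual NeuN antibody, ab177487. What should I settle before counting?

Settle the antibody, because stereology cannot count unlabeled cells. Yours can stain well after a year in fixative yet reveal almost nothing beyond five. Try Abcam ab104224 at 1:5,000 with an anti-mouse secondary. Its qualification is that it can label twenty-year-old material, whatever its clonality.

Experience elsewhere is mixed, so check spare sections from your two-year and nineteen-year hemispheres, confirming neurons with cresyl violet. Then balance any comparison for fixation duration. Avoid calibrating against another stain's darkness, since Nissl and Iba1 fade along with NeuN, whereas GFAP may deepen.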